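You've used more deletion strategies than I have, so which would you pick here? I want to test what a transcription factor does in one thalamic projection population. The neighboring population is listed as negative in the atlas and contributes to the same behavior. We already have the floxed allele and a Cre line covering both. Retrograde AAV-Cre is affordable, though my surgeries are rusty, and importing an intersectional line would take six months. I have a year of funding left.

I'd use retrograde AAV-Cre, provided the two populations have separable targets and you're asking what the factor does in mature neurons. It fits your year and uses mice you already have. The shared Cre line is only specific if the neighbor really lacks the factor, and atlases can miss low or transient expression.

1. In the first month, check both populations by RNAscope or a validated antibody, in adults and around the age the Cre turns on. Measure signal per cell against background and count weak but specific signal as positive, since even a little of a transcription factor may shape a neuron and the behavior it supports. Start the Cre cross now as a backup, since it will probably take two generations.

2. Meanwhile, practice with dye injections, ideally beside someone who operates weekly. Then pilot AAVretro-Cre in three or four reporter mice, starting around 100 to 200 nl per site at a few times 10^12 vg/ml. Inject slowly and wait ten minutes before withdrawing. AAVretro labels some thalamic projections poorly, so check coverage as well as spread, and try CAV2-Cre if it's weak.

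3. By month three or four, inject homozygous floxed littermates bilaterally with Cre or a fluorophore control. Around 12 per group is typical, depending on your assay's variability, plus spares for misses. Include Cre-injected wild types to check toxicity.

4. Allow four to six weeks before behavior, then confirm placement and protein loss blind to the results.

Retrograde Cre will also reach other inputs to the injection site, including cortical ones. If those express the factor, use retrograde Flp at the target and Flp-dependent Cre in the thalamus, titrated to minimize leak.

The existing Cre line becomes the better choice if your question is developmental or the targets overlap, as long as the neighbor tests negative and the line spares other relevant expression sites. If the neighbor is positive, even weakly, you'd need a targeted rescue to assign the phenotype. I'd skip the import, because six months plus crosses would leave almost no time for experiments.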